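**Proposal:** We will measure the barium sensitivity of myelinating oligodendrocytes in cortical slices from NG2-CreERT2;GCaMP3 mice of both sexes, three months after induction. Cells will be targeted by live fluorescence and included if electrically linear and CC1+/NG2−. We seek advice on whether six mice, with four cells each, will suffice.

**Review:** Your sample size presumes that the inclusion test admits only one population. When relatives pass too, replication just makes a misattributed average more precise. A supposedly specific PCR for the fungus *Verticillium dahliae* can also score a similar species positive. Nobody knows why, but repeating it cannot separate them.

Premyelinating oligodendrocytes pass your test, so your 24 cells might include no myelinating ones.

GCaMP3 dims during maturation in this line, which probably steers the pipette toward differentiating cells lacking myelin basic protein (MBP), even at three months. Before fixing animal numbers, adopt a reporter shown to remain bright in mature cells. Pilot it with biocytin fills and MBP staining, and budget from the yield per mouse of cells connected to MBP-positive sheaths.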